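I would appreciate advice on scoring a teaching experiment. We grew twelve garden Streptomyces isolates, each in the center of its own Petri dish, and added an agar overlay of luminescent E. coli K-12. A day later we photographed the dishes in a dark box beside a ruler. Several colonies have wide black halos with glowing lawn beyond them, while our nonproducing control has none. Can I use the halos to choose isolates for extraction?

Yes, score the halos as usual. Surviving cells at the edge cause trouble when a reader adds all the light in a well into one number, concealing a dark center. That is when the reporter should go in broth. Your photographs preserve position, so the outer glow cannot hide an inhibition zone.

Measure two perpendicular diameters for each halo, average them, and subtract the colony diameter. Take isolates with clear, repeatable zones forward to extraction, remembering that zone width reflects diffusion as well as potency.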